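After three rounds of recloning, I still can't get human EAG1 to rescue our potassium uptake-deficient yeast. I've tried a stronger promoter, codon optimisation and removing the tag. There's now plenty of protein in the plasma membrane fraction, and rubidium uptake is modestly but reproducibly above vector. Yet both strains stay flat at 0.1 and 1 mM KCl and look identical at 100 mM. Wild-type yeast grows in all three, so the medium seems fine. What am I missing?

You're probably missing the window between 1 and 100 mM. The rubidium result suggests a little activity, but EAG1 opens on depolarisation and should be mostly shut at yeast's very negative membrane potential, so rescue may only appear where vector almost grows. For its relative hERG, that's roughly 5 to 10 mM, though results vary between labs and EAG1 needs its own check.

Stop recloning and compare liquid growth rates at 2, 5, 7.5, 10, 15, 25 and 50 mM KCl, using washed cells from three transformants. Pick the concentration with the largest reproducible gap while vector stays nearly flat. Include KAT1 as a positive control, since wild-type growth doesn't show that a channel can rescue your strain.

If the curves overlap, gating is the likely limit, so try a published mutant that opens at negative voltages. If you need wild-type EAG1, use rubidium uptake or oocyte recordings. Either way, confirm that a pore-dead mutant loses the rubidium signal, since overexpression can cause nonspecific leak.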